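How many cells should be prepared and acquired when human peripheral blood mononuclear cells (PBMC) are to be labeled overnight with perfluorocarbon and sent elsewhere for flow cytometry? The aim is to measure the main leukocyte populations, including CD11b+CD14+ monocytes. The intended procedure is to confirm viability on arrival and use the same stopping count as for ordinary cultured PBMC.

**Problem to expect.** The ordinary stopping count may give only about a tenth of the CD14+ events you need. This happens with at least one emulsion, applied at 5 mg/mL for 20 hours without serum and followed by a few hours of transport, even with ultra-low-attachment flasks and gentle scraping. Overall viability stays similar and gives no warning. Allow for a drop under other conditions until you have tested them.

**Cause.** This has not been settled. Monocytes might stay on the plastic, die selectively or display less CD14, so the CD14+ fraction cannot tell you how many remain.

**What to do.**

1. Make monocyte recovery a quality check of its own. For every donor, culture equal numbers of cells with and without label, and harvest and transport them identically.
2. Before scaling up, stain one pair for viability, CD45, CD11b, CD14, HLA-DR and either CD33 or CD64, and add counting beads.
3. Count live monocytes using HLA-DR with CD33 or CD64, without requiring CD14. This is the deciding measurement. Lymphocytes show no comparable drop, and total CD11b+ and CD11b+CD16+ fractions move either way between donors, so none is a substitute.
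4. If the two counts are similar, confirm this in further donors and proceed, leaving CD14 out of the gate if it is dim.
5. If the labeled count is lower, plan from that yield. You can try pooling a cold EDTA flask rinse with the harvest and recounting, although this may not help.
6. While you lack local figures, divide your target CD11b+CD14+ event count by 0.05 times the cultured unlabeled fraction. A target of 500 at a 5% baseline requires 200,000 live CD45+ singlets. Extra events improve precision, but they neither replace missing cells nor make the remaining ones representative.

Commit a preparation to monocyte work once its count after labeling covers what the experiment needs.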